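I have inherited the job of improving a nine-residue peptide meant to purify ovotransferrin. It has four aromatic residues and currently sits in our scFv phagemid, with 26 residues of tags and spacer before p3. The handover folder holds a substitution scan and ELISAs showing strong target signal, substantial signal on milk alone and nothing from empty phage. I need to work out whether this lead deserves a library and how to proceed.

My first concern is that every measurement comes from one fusion. An aromatic peptide and a long tagged linker can produce background together. Empty phage lack half of that combination, so their silence cannot tell me that the peptide itself is sticky. More blocker would not separate the possibilities either. I need to vary the linker and hold the peptide fixed.

I will start with inverse PCR, taking out the tags and amber codon so that the construct reads signal peptide, peptide, three alanines, p3. My antibody detects phage, so I need no tag. I will resist adding a flexible linker unless target binding disappears.

Next I will match virion concentrations for four preparations: both vectors, each with and without peptide. Each gets a dilution series on ovotransferrin and on milk alone. This plate decides the project. Lower background with retained target binding means I keep the lead in the short vector. Unchanged background means I look into plastic and milk components, since shortening cannot rescue an intrinsically sticky peptide. The precedent is slim, and three alanines is only a starting point. Even success will not tell me whether length, tags or the amber codon mattered.

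If the lead passes, I will fix the essential positions from the scan and randomize the tolerant ones. The first residue stays constant, glycine if tolerated, to limit signal cleavage bias.

I will run two independent selections of one round each to limit growth bias, then deep-sequence the input and both eluates. For each whole peptide, enrichment is its eluate frequency divided by its input frequency. Those enriched in both selections go to ELISA, because a high rank does not guarantee binding.

Finally, I will test synthetic peptides for selectivity on the purification resin. The parent goes in too, since rankings can reverse with a change of format.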